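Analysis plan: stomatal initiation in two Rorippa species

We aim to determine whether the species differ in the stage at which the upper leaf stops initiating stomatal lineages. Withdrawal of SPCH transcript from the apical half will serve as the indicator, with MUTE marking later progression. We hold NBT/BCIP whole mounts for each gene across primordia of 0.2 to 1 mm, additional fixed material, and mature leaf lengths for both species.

Dating withdrawal from the purple stain could place it too early, because isolated apical SPCH cells may go undetected. If this affected one species more, we would report a developmental difference created by detection. Evidence for such losses is narrow, so we will compare methods in both species and apply no correction factor.

All timing estimates will come from tyramide-amplified fluorescence, with each DIG probe on separate samples. Quenched, blocked tissue will receive mouse anti-DIG, anti-mouse peroxidase and Alexa Fluor 488 tyramide, with intervening washes. Two days in ClearSee plus 1% Calcofluor White will precede confocal imaging of whole primordia. Runs must have blank sense controls.

We will examine a dozen or more primordia per gene and species, recording epidermal cells with clustered dots. Relative position (distance from base / primordium length) will be plotted against stage (primordium length / mature leaf length), with and without any nondividing petiole.

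Withdrawal is the stage beyond which SPCH positions no longer exceed 0.5. If apical cells persist in our largest specimens, we will report that withdrawal was not reached.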